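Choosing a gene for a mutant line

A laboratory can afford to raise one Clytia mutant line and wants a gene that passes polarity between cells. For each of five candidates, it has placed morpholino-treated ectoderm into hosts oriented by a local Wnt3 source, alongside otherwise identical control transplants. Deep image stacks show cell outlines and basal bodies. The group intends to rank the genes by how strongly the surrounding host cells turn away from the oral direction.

A useful ranking follows from considering what turns a cell. Place the graft at the origin, with x pointing orally. Each cell's direction is θ = atan2(Δy, Δx), measured from apical centroid to basal body. Undisturbed cells have θ near 0°.

Suppose the graft lacks Strabismus or Flamingo. Polarity detours around it and reverses behind it, giving about 180° aborally, while oral and lateral neighbours stay near 0°.

Now suppose the graft has no candidate knockdown but integrates incompletely. It can become an aboral pole, probably through strain or altered adhesion. Cells point away from it, giving 0° orally, about ±90° laterally and 180° aborally, with smooth continuity across the border. Neighbours relay this far into the host.

Both causes therefore produce reversal, and the faulty graft can produce more total turning. Ranking by deflection could select whichever gene happened to receive the worst transplants. Because the fault is intermittent, a few clean controls offer little protection. Grafts must be classified independently of their angles, which gives the following order of work.

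1. With basal bodies hidden, reconstruct the actin surface of uncompressed embryos. Using ungrafted epithelium as the reference, flag protrusions, radial rosettes and smooth borders encircled by elongated cells.
2. Rank using only flush, unflagged grafts. Analyse the rest separately and report their frequency per treatment, since knockdown may affect integration.
3. Record distance from the Wnt3 source. Proximity can mask reversal, so do not demote a gene for negative results there.
4. Count offsets below 1 µm as unpolarised. For the other cells, average cos θ and sin θ to obtain C and S within the graft and each neighbouring sector. The mean direction is atan2(S, C), and the circular variance is 1 − √(C² + S²).
5. Rank by departure from matched controls in the oral, lateral and aboral sectors, treating embryos as replicates.

The reference patterns are thinly supported, and other genes could create real poles. Before raising the line, inject morpholino and tracer into one blastomere at about the 16-cell stage and confirm the effect in flat tissue.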